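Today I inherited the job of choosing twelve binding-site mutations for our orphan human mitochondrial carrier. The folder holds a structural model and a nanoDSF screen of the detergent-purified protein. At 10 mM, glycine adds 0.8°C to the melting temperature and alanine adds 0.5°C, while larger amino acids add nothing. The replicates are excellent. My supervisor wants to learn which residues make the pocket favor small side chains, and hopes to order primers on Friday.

The whole design assumes that this pocket recognizes glycine and alanine, and I do not know that yet. Both can give carriers in detergent a nonspecific boost of up to about a degree at this concentration. That would explain the clean replicates and the apparent size preference equally well. I could make twelve mutants in search of a site that does not exist.

So I need other proteins before I need primers. I will get phosphate, oxoglutarate and ADP/ATP carriers into the same buffer, detergent and lipid as ours, then melt each with both amino acids at 0, 10 and 50 mM. I will subtract each protein's own zero and take errors from independent preparations. The effect has been described in few carriers, so I want to see its size here.

If ours alone responds, or responds far more, I will check liposome transport and then pick residues. If everything rises together, we need a broader screen. On Friday I will explain that we have no convincing ligand to design around yet.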